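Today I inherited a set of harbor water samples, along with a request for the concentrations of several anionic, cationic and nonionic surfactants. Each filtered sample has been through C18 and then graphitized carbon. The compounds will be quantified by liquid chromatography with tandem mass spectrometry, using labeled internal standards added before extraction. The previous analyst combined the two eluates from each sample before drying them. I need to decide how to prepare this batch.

I should combine the eluates as before and analyze one extract per sample.

I did pause over this, because the two cartridges partly sort surfactants by charge, and that sorting matters when the readout is a dye assay. There, anionics mask cationics, probably by pairing with them and blocking the dye, while cationics add to the cobalt thiocyanate color used for nonionics. With those assays, I would measure each extract separately and sum the results.

My samples are going to a mass spectrometer, however. The compounds will be distinguished by retention time and mass, and no measurement depends on dye binding. Pooling simply collects whatever each cartridge recovered, and it halves the number of injections.

I will therefore combine, dry and redissolve the eluates in a measured volume, quantify against the internal standards, and convert to seawater concentration using the extract and sample volumes. The usual procedural blanks, recovery samples and checks for ion suppression still apply, as they would for any batch on this instrument.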